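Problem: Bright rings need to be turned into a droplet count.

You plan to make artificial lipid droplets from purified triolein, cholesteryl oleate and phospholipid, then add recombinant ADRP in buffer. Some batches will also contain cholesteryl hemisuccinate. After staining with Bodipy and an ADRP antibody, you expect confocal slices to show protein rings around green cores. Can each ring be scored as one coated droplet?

Yes. Rings become unreliable in cultured mouse macrophages fed hemisuccinate-enriched LDL, where ADRP encircles lipid even though storage is probably mostly endolysosomal. Labs differ in what they find there, so anyone using such cells should check by staining ADRP, LAMP-2 and Bodipy together.

Your droplets are assembled from purified ingredients. With or without hemisuccinate, the mixture contains no endolysosomes to mistake for droplets, and a LAMP-2 stain would have nothing to mark. Score each ADRP ring around a Bodipy core as one coated droplet, and compare the batches as planned.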